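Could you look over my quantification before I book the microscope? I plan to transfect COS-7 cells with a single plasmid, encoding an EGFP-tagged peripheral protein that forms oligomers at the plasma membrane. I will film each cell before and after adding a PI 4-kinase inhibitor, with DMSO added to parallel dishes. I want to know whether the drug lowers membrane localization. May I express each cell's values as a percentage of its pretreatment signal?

A quick before-and-after reading could mistake imaging drift for a drug effect, but your DMSO dishes cover that. Normalizing becomes misleading when something has already lowered the baseline, as a co-expressed Lyn11-FRB anchor does for at least one protein. Your cells carry only the tagged protein, so that concern doesn't apply.

Calculate 100 × M/(M + C) from the mean membrane (M) and cytosolic (C) intensities in each frame. Then normalize to each cell's pretreatment value and compare inhibitor with vehicle, just as you planned.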